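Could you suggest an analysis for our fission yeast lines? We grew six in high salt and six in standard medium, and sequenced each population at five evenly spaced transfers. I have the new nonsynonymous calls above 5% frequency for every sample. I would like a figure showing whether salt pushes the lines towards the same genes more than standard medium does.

Give the figure two panels. In each, plot pairwise Jaccard scores by medium, dividing shared genes by all distinct genes in the pair. Build the first from every call, and the second from mutations that individually appear at two or more transfers within a line. Single appearances tend to add unshared genes, penalising whichever medium has more of them. Your 5% threshold lets some through, and a chance correction cannot compensate. Test each panel's difference by shuffling line labels, compare the sizes of the differences, and read lasting convergence from the second panel.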